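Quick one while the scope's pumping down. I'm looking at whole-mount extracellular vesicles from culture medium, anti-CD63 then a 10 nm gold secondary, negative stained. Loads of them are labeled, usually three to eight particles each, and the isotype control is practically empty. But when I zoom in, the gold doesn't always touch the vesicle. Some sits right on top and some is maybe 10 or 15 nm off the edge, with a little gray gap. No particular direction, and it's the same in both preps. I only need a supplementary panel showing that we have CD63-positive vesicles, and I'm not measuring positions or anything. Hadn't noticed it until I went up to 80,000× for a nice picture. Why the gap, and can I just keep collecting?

Yes, keep collecting. A gap of 10 to 15 nm is normal for indirect immunogold labeling.

The gold is attached to CD63 through two antibodies, your primary and the secondary, each roughly 10 to 15 nm long. They are flexible and bind at various angles, so a particle can end up anywhere from directly over its epitope to about 20 to 30 nm away. Antibodies scatter electrons weakly and are rarely resolved in a preparation like this, so the gray gap is just that protein link with some stain around it.

You're also looking at a three-dimensional object in projection. Gold bound to the upper surface appears on top of the vesicle, while gold bound at the side can settle onto the film next to it as the grid dries. That gives offsets in no particular direction, just as you see. With three to eight particles per vesicle, a practically empty isotype control and two preps agreeing, you have good evidence for CD63-positive vesicles.

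While you're on the scope, take a wider field showing several labeled vesicles and a few close-ups from each prep, then photograph the isotype control at matching magnifications and settings. Make sure the control fields contain vesicles, so that the lack of gold means something. There's no need to hunt for examples where every particle touches, or to avoid unlabeled vesicles, since not all of them carry CD63.

In the legend, say that CD63 was detected with a primary antibody and a 10 nm gold-conjugated secondary, which is all the explanation the gap needs.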